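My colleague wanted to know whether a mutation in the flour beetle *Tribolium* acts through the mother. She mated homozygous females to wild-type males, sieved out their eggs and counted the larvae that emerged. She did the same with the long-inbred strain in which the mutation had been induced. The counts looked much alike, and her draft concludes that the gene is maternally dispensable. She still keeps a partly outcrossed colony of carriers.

The conclusion assumes that the inbred strain hatches normally. If many of its eggs barely begin development, while the mutants' eggs fail later, similar larval counts would hide a real effect.

She should repeat the crosses with heterozygous sisters added, using one stock of fathers throughout. The sisters provide a working healthy baseline, but they cannot replace the parent, because masking recessive background defects can exaggerate the mutant deficit. A substantial gap between these two controls means that larval counts cannot settle the matter.

She should then fix short collections at two early ages, chosen for beetle development, and stain the nuclei. She can fit division cycle against maternal genotype and age by ordinal logistic regression. After locating any parental arrest, she should drop embryos stalled there from all three groups and fit again, presenting both analyses and the proportions dropped.

Controls that now agree, with mutants distinct from each, support a maternal effect. Mutants that resemble the parent leave background as a sufficient explanation, although only outcrossing or rescue could expose a mutation acting at that same stage.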